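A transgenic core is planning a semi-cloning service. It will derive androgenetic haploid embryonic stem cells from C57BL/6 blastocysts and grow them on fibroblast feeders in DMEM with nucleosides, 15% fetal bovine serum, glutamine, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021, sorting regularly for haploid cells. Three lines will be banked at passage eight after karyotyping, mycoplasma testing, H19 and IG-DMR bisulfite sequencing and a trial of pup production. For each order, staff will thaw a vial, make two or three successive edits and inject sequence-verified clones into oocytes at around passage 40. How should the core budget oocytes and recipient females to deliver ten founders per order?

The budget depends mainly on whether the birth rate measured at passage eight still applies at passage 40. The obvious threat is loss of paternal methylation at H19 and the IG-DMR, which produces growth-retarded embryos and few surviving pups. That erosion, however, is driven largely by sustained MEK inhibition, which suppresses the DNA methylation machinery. Replacing that inhibitor removes one cause, but what shows that no other acts over the next thirty passages? Every planned imprint check ends before that period begins.

Only long-term culture could supply the answer, which is that imprints and pup yields still tend to fall with CGP77675 when serum remains. They hold up much better in serum-free medium, so serum is the suspected cause, though the evidence covers few lines. Blastocyst outgrowths nevertheless seem to need it initially, and lost imprints do not return after a late switch.

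The core should therefore use serum for just the first one or two passages, then bank and edit in N2B27 with the same inhibitors, LIF and feeders. Bisulfite sequencing of H19 and IG-DMR after each cloning step will reveal any clones to discard. For those that pass, a provisional budget is 250 collected oocytes, giving about 140 embryos for seven recipients. At an assumed 10% weaning rate, that makes fourteen founders, with late-passage results eventually replacing the assumption.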